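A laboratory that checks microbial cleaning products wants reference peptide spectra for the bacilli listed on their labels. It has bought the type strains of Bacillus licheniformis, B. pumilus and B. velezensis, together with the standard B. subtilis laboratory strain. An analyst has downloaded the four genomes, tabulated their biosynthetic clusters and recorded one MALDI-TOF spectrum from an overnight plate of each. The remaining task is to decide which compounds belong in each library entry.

Enter a compound only when it has been measured in that exact strain. A cluster table supplies candidates and tends to overpredict. The B. licheniformis and B. pumilus type strains can lack lichenysin and pumilacidin despite having the genes, for reasons not established. The B. subtilis laboratory strain lacks lipopeptides because its activating enzyme, Sfp, is defective.

1. Add a confirmed producer of each target and several other isolates per species. This matters most, since a lone reference may misrepresent its species.

2. Grow all strains on LB, tryptic soy and glucose–glutamate production medium, sampling between about 8 and 72 hours. For lichenicidin, include tryptic soy agar at 12–30 hours.

3. Extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, and keep supernatants as separate samples. Acquire positive reflector spectra with cyano-hydroxycinnamic acid matrix over at least m/z 800–3500.

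4. Search the appropriate fraction. Surface extracts are the place to find pumilacidins, a 14 Da ladder around 1050–1150, as well as plantazolicin near 1336.5 and lichenicidins near 3021 and 3250. Supernatants show pumilacidins only weakly but often favour fengycins, around 1450–1550. They commonly contain bacillibactin at 883.4, with adducts at 905.4 and 921.4, which identifies no particular species.

5. Test assignments with medium blanks, adducts 22 and 38 Da above the protonated ion, and fragmentation. Leave unmatched peaks unassigned.

6. If a signature product is missing, inspect the producer control and verify identity by protein fingerprinting. When both pass and every medium, time and fraction is negative, write "not detected under these conditions." Absence alone implies neither failed extraction nor a mislabelled culture.

Few strains per species have been examined, so the frequency of nonproducers is unknown and trace production remains possible. The B. velezensis type strain makes all three major lipopeptide families, which is why each reference needs its own check.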